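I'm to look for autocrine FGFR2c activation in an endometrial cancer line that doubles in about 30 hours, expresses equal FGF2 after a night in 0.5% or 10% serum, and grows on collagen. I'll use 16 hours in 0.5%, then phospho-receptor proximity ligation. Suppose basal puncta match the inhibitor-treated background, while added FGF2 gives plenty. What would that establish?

I'd be inferring normal behaviour from pretreated cells, and preparation can erase its own target, as when prolonged ribosome stalling reduces the protein association someone hoped to capture. Starvation can hide an FGF2 loop despite a good positive control, apparently by cutting ligand production. Since labs get different results with different cells, the thing to check is whether FGF2 falls in one's own line.

For this line I already have the answer: expression is the same at both serum levels. With ligand preserved, low serum is simply the cleaner condition.

I'll keep the starvation and the usual 30-minute controls of 10 ng/mL FGF2 and 300 nM infigratinib. Given that result, I'd report a responsive receptor with no detectable activation by the cells' own FGF2.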